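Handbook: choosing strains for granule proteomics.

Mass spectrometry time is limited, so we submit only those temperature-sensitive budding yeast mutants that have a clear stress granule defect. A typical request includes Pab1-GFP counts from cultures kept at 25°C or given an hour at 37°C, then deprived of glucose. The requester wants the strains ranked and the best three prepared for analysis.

1. Repeat the imaging before ranking, because an hour at 37°C can suppress granules regardless of genotype.
2. Give mutants and wild type 10 minutes in prewarmed 37°C medium, then 10 minutes without glucose, to limit heat exposure.
3. Confirm that wild-type induction (starved minus fed percentage with foci) stays near its unheated value, since these timings have limited support. If it drops, reduce heating. Longer starvation lets granules resolve.
4. Rank by induction lost on shifting beyond wild type's loss.
5. Retry negatives after an hour at 33°C, because inactivation may have been incomplete.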